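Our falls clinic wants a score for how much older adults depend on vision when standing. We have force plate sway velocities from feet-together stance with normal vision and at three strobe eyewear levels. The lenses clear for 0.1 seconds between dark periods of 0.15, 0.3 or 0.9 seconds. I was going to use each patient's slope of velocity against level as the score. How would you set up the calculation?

Sway recorded at these levels reflects two simultaneous changes, because longer dark periods both hide more and slow the flicker. Occlusion, dark / (clear + dark), runs 60%, 75% and 90%, while frequency, 1 / (clear + dark), runs 4, 2.5 and 1 Hz. A patient who depends heavily on vision could therefore have a flat slope.

Instead, score each level separately as 100 × (condition − baseline) / baseline. Healthy young adults on one leg tend to plateau by about half occlusion, but your patients may differ. Pilot the levels in counterbalanced order, alongside eyes-open and eyes-closed stance, before ranking them.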